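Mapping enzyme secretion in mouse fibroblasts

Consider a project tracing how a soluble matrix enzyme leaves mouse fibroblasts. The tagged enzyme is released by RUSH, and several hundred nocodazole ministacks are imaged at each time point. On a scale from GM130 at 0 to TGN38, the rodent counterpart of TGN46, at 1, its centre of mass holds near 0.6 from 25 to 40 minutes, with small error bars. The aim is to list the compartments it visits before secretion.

The list should not end at the compartment nearest 0.6. The measured position is Σfᵢxᵢ, where fᵢ is the fraction of enzyme at position xᵢ. Two fifths in the cis cisterna and three fifths in the trans-Golgi network (TGN) would produce this very value. More stacks shrink the error bars but leave the bias. Continued delivery from the ER is the probable, though unproven, reason such plateaus persist.

1. Lengthen the chase to at least 60 minutes. This is the essential change, since it lets the cis pool drain. Choose an endpoint with an empty ER and measurable Golgi signal, even if you use cycloheximide.

2. Add galactosyltransferase as a trans-Golgi reference, and ask whether the enzyme first coincides with it and later moves beyond it. Inspect single stacks for broadened profiles, which suggest mixed pools.

3. Carry out immunogold electron microscopy during the plateau. Orient stacks with GM130 and define the TGN as the tubulovesicular region past the last cisterna, because a single marker can miss subdomains. Report the percentage of gold in each cisterna and the TGN for more than 15 stacks. Separate cis and TGN peaks show that the average misleads.

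4. Place a furin site in the reporter so that cutting clearly changes its size, then immunoblot lysate and medium over time. Furin resides mainly in the TGN, so mostly intact cellular enzyme with exclusively cleaved secreted enzyme supports passage. Intact enzyme in the medium could mean bypass, incomplete cleavage or lysis.

Add the TGN to the list when late imaging, gold distribution and processing agree. Cleavage alone is insufficient because furin also occurs after the Golgi, and locating the budding site requires correlative light and electron microscopy.

Support for this behaviour comes chiefly from HeLa cells, and results elsewhere are inconsistent. Use these steps to establish whether it holds in your fibroblasts.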